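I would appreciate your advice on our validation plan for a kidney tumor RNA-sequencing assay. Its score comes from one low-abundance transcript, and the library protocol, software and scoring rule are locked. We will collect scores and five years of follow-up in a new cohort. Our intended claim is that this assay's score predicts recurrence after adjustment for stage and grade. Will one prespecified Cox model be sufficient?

Yes. A second quantification is useful when a claim concerns a weak gene's biology, since pipelines can rank patients differently, as happens with LHFPL5 in TCGA. Your claim concerns only a locked assay's score. Processing the reads another way would produce a score that you are not validating.

Before examining outcomes, fix the eligibility rules, recurrence definition, score coding and adjustment for stage and grade. Run every sample through the locked pipeline and fit that one model. Report its hazard ratio and 95% confidence interval as the result for that assay version.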